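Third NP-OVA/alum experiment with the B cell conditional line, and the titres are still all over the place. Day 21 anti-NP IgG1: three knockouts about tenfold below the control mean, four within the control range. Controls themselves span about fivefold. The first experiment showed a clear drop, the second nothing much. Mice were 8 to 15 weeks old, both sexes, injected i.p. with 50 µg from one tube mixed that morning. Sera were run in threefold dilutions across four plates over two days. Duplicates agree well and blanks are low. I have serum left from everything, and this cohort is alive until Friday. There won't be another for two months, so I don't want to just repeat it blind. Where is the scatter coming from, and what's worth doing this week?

My best bet is uneven immunization, since alum settles quickly and i.p. injections sometimes miss. Next come variable deletion, with escapers rescuing four knockouts, then sex, age and plate effects.

First, plot titres against injection order, sex, age and plate. Rerun all sera in one day, mixing genotypes across plates with a pooled standard on each. If the scatter shrinks, the ELISA contributed.

By Friday, collect serum and spleens, count NP-binding germinal centre cells, and sort these and naive B cells for deletion qPCR. Freeze spare cells. Enrichment of the intact allele in responders' germinal centres indicates escape, while uniform deletion favours dosing or mouse variation.

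Next time, use eight to ten age- and sex-matched mice per group, resuspend before each injection and alternate genotypes.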